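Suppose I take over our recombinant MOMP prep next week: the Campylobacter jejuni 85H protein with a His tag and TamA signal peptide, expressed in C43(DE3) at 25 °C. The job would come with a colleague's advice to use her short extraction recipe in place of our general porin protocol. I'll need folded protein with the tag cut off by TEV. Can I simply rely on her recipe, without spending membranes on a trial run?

Yes, I can. Her advice is to omit sarkosyl and put total membranes straight into 5% Elugent, and it is established for exactly this construct and host. Although sarkosyl pre-extraction works with Campylobacter's own membranes, MOMP from E. coli won't dissolve afterwards in SB3-14, LDAO or octyl-POE. Going in directly recovers much more, gives folded trimers and allows TEV cleavage. The mechanism is unresolved, but my choice doesn't depend on it. I'll skip the trial, extract overnight in Elugent at 4 °C, spin for an hour at 100,000 × g and purify the supernatant.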